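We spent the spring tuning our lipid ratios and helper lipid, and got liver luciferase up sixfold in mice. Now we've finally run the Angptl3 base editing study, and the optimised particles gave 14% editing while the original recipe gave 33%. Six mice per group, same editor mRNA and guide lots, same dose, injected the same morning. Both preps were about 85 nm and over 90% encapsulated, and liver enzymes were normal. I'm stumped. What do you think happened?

Most likely you optimised for luciferase, and even a much brighter formulation can be the worse editor. Editor mRNA is roughly three times longer and must arrive with its guide. The new composition may package or release that pair poorly, which size and total encapsulation wouldn't reveal.

Run RNA extracted from both preps on a fragment analyser. If guide is underrepresented, adjust the ratio or encapsulate it separately. If the mRNA is degraded, try fresh lipid stocks.

The other candidate is that your extra light came from Kupffer or endothelial cells, since helper lipids can shift uptake. Staining liver for editor about six hours after dosing would show whether hepatocyte expression fell.

Meanwhile, keep the original recipe. Retest a few spring formulations against it with the real cargo at a subsaturating dose, including one with the original helper lipid, and rank by day 7 editing. Choose varied compositions and include some dimmer ones, since the luciferase ranking may have buried your best editor.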